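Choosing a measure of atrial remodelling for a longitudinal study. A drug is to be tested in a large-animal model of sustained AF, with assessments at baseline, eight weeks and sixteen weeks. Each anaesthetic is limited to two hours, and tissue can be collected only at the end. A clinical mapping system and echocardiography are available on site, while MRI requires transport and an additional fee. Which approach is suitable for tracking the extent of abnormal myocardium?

I'd use serial high-density electroanatomical mapping, with echocardiography at each visit and histology at the end. Mapping gives you the spatial extent of electrically abnormal myocardium, is already on site and should fit within two hours.

Make the main measure the percentage of atrial surface with low bipolar voltage, excluding the veins and annulus. The clinical 0.5 mV cutoff may miss disease in animals, so prespecify a threshold from baseline maps, such as their fifth percentile. Report median voltage and conduction velocity too, because diffuse remodelling may produce few discrete patches.

Keep the catheter, filters, anaesthetic, rhythm and pacing rate consistent. Cardiovert, wait a fixed ten minutes or so, then map during coronary sinus pacing at around 400 ms, aiming for at least 1,000 evenly spread points. Collect a short AF map first so that animals that won't cardiovert still provide comparable data. If interrupting AF would undermine the study, map in AF throughout, inducing it at baseline.

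Allow roughly 40 minutes for induction and access, including transseptal puncture, 15 for cardioversion and settling, and 40 for mapping. That leaves 25 for echo and delays. Rehearse this in one or two pilot animals, and use the right atrium if repeated left atrial access proves impractical.

In human persistent AF, some tissue loses voltage only at fast rates, so a slower map can miss it. This may not hold in your model, so pilot a second map from the same pacing site near 250 ms, provided 1:1 capture and blood pressure hold. Do it last, as it can reinduce AF, and keep it as a secondary measure if it reveals extra areas and time allows.

Voltage also reflects wall thickness and electrical properties, so it isn't a direct measure of fibrosis. If the drug affects sodium channels or coupling, map at trough. Randomise against a vehicle group, analyse blind, and at sixteen weeks compare picrosirius red staining from mapped normal and abnormal sites. A few marker lesions placed after the final map make that matching much easier.

Echo alone is the better choice if atrial size and function are what matter, but it cannot locate abnormal tissue. Late gadolinium MRI is worth the transport only if you must avoid catheterisation and have a team with a validated atrial protocol, since the thin wall makes diffuse change hard to measure.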